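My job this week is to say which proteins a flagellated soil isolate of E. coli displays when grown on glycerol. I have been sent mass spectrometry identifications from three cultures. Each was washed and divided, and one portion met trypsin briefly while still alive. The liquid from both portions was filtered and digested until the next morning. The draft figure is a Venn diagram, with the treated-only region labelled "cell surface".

Washed cells in buffer may yield almost no detectable secreted protein unless trypsin is present. That means my treated-only region can hold soluble exports, because the enzyme may alter their release or recovery. Digesting the control overnight does not fix this. I need to sort the identifications into anchored, secreted and cytoplasmic groups, then redraw the figure. Any treated-only export, FlgM especially, gets described as recovered in a protease-dependent way, with location unproven. I am extrapolating from sparse Salmonella evidence, so I will check the pattern in each culture.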